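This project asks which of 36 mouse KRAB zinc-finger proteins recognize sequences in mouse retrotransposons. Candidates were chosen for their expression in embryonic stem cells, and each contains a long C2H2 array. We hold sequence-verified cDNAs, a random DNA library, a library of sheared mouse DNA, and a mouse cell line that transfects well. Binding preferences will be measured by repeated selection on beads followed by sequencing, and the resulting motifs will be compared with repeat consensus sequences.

**Protein source.** Wheat germ extract will be our primary source, since this choice is likely to govern how many candidates become analyzable. Mouse cells are attractive as the native host, but human arrays yield motifs about half the time from wheat germ, around three times as often as from human lysate and five times as often as from E. coli-based translation. Those ratios are rough, and applying them to mouse proteins is an extrapolation. Our first batch will therefore include matched constructs, some of them known binders, in both wheat germ and mouse lysate, and we will count reproducible motifs from each.

**Production.** Inserts will be placed downstream of eGFP in an SP6 wheat germ vector, with large proteins represented by both the whole coding sequence and the array alone. Each selection cycle will consume 5 µL of a high-yield coupled transcription-translation reaction.

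**Selection.** Each selection will receive 1 µL of protein G magnetic bead slurry carrying anti-GFP antibody. Beads and plates will be blocked for 15 minutes in BSA and rinsed. After an hour of capture at room temperature, extract and template will be washed off. DNA will bind for another hour under mild conditions (pH 7, about 140 mM KCl, added zinc), followed by extensive washing. Every amplification will end with one additional cycle in fresh primers and nucleotides and a mung bean nuclease treatment to limit single-stranded artifacts.

**Success criteria.** Only motif enrichment will count as success. Fluorescence and blots will serve to flag absent expression, because productive and unproductive samples usually look alike on both. We will seek independent confirmation and otherwise require replication. Agreement with the recognition code will be supportive but optional, and one array may have several real motifs.

**Interpretation.** Confirmed motifs will be scanned against the repeat consensuses. Failures will be retried in lysate and, if still negative, recorded as unresolved.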